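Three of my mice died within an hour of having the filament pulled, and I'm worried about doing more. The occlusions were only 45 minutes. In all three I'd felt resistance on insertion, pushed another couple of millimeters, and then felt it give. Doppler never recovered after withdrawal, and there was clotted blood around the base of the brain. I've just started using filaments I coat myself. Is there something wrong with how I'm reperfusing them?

Your reperfusion technique is probably fine. Resistance, a sudden give and blood around the base of the brain almost certainly mean that the filament perforated an artery, causing subarachnoid hemorrhage. The filament can partly plug the hole until you withdraw it, which explains the timing of the deaths and the flow never recovering.

The main cause is those extra millimeters. Mild resistance about 9 to 10 mm from the carotid bifurcation usually means you have arrived. Mark that distance on the filament, advance slowly while watching the Doppler, and stop as soon as flow falls by 70 to 80% or you feel resistance. If it catches at around 5 to 6 mm without a drop, you are probably in the pterygopalatine artery, so pull back and redirect toward the midline.

Your homemade tips may be contributing. Inspect each under the microscope and discard any with exposed nylon at the tip, a sharp end or lumps. For 22 to 28 g mice, aim for 6-0 or 7-0 nylon with a smooth, rounded silicone tip about 0.21 to 0.23 mm wide and 1 to 2 mm long, cured for at least 24 hours. An undersized tip can slide too far, while an oversized one sticks early and tempts you to push.

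Pause survival surgery, review the deaths with your veterinarian, and practice the depth on cadavers, exposing the circle of Willis with the filament still in place to see where it ends up. Then restart with three or four mice using commercial filaments, ideally with an experienced surgeon watching. If those do well, try yours with the same stopping rule, and stay with commercial ones if bleeding returns. After withdrawal, look for flow recovering to about 70% of baseline within ten minutes, or less if the common carotid remains tied.

If you feel that give again, euthanize the mouse while it is still anesthetized and check for bleeding. Record these three as hemorrhage exclusions.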